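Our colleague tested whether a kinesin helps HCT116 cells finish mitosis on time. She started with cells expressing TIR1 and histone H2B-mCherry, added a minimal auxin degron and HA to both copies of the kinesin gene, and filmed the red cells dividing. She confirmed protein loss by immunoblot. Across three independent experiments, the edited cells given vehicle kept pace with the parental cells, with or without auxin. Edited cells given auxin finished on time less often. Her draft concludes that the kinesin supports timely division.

The mCherry in these cells is attached to the histone, and the kinesin carries only a minimal degron and HA. That matters because a fluorescent protein fused to the target itself can reduce its activity before any inducer is added. In a demanding assay, the vehicle group may then be so impaired that removing the protein makes no further difference, although the blot looks perfect and other phenotypes still respond.

There is no such fusion here. The red marker is shared with the parent, and her construct is already the sensible default for comparing induced and vehicle-treated cells. Even a short tag can interfere with a protein, but her parental movies address that in the same assay, and they also show that auxin alone does not delay division.

She should go ahead with the ordinary analysis. For each experiment, she should divide the fraction finishing on time with auxin by the fraction with vehicle and subtract the result from one. She can report the mean and uncertainty beside the parental controls. Her conclusion stands, and no new line is needed.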